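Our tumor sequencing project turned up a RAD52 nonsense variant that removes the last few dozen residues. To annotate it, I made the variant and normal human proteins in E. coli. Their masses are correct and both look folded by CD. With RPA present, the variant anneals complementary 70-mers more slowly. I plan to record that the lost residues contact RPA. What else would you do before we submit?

I would test whether the truncation changes the mixture of rings in your tube. Purified RAD52 may hold both open and closed rings, and neither mass, CD nor SDS-PAGE tells them apart. Losing the tail can favor the closed form, which tends to bind ssDNA around tenfold less tightly and is not stimulated by RPA. That could mimic a lost contact. The evidence is mixed across laboratories, with closed rings sometimes the only form, so examine both preparations.

1. Resolve each on Resource S with 0.2–0.6 M NaCl in 25 mM HEPES pH 7.0 plus reductant.
2. Use electron microscopy class averages to confirm the peaks. The earlier one should be open.
3. Compare open variant with open normal protein at equal ring concentrations, with and without RPA. Include magnesium, use about 0.3 nM strands and RPA, and titrate upward from less than one ring per strand.

If annealing recovers, annotate the variant as altering ring opening in vitro, without inferring an effect in tumors. If it stays poor, measure RPA binding directly before claiming a contact.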